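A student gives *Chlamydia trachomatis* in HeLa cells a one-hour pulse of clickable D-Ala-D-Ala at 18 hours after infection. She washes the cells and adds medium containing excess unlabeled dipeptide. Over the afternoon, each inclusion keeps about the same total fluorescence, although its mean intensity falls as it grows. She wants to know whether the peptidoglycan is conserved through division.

Wall synthesis was never stopped during this chase, so any probe left after washing could still be used.

**Question 1. Does the constant total show that the wall is conserved?**

It shows only net retention. Retained probe can replace label lost through rapid turnover, and unlabeled dipeptide may compete only weakly. Growth lowers mean intensity either way, so correcting for growth cannot settle the matter.

**Question 2. How should she measure the loss?**

She should confirm that 125 µM MP265 prevents labeling, then chase with it alongside vehicle, fixing at 0, 5, 15, 30, 45 and 60 minutes, then hourly. After excluding lysis and death, she fits background-subtracted inclusion totals to L(t) = A·exp(−kt) + C. The half-life during synthesis arrest is ln(2)/k. In this organism, she should expect most label to disappear within an hour.

**Question 3. What would reveal a lingering supply of probe?**

She should remove MP265 after an hour and fix 30 and 60 minutes later. Signal that returns without fresh probe reveals a reservoir, whether stored or recycled.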